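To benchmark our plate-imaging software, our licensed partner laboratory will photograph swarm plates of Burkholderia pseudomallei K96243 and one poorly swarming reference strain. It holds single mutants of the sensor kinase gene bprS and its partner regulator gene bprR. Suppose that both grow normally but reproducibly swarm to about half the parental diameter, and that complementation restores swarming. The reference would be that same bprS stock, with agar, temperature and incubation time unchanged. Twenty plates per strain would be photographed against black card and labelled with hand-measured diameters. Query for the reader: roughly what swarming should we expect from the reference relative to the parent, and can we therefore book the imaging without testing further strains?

A mutant stock can carry more than its named defect, so I first wonder whether the bprS lesion affects neighbouring genes or travels with a second mutation. Restoration by complementation argues against either explaining the smaller swarms, and normal growth makes general sickness unlikely. In any case, an imaging reference needs a reproducible appearance more than a settled mechanism.

Losing a sensor kinase can also leave its partner regulator responding to other inputs, so matching single-mutant phenotypes would not tell me how a strain lacking both genes behaves. But I am not being asked to extrapolate to one. The reference is the very bprS stock already measured, and any side effects of the complementation construct belong to a strain that will not be photographed.

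The agar supplies surface moisture as well as nutrients, and swarming is sensitive to that, as it is to temperature and timing. Those conditions are unchanged, and the difference has already proved reproducible under them. I expect absolute diameters to scatter, but twenty plates per strain should comfortably show a twofold difference. Half the diameter means roughly a quarter of the area for a round swarm, giving the software two well-separated sizes.

The black card influences how visible a thin swarm edge is, while hand measurement adds someone's judgement about where that edge lies. Both strains get the same treatment, though, and a dark background generally helps pale growth stand out. I cannot see modest edge uncertainty erasing a difference this large, and agreement between software and hand measurements is what the benchmark is there to assess.

I expect the bprS reference to swarm to about half the parental diameter, and I am confident because both the stock and the conditions are the same. I would book the imaging with the licensed partner as planned, without testing further strains.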